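A haematologist would naturally assume that an analyser which classifies white cells in blood can also classify them after isolation. Yet isolation makes neutrophils discharge the enzyme that some instruments recognise, and weakly stained ones pass as monocytes. A stained slide reveals their identity. In general, a label altered by stress needs checking against structure.

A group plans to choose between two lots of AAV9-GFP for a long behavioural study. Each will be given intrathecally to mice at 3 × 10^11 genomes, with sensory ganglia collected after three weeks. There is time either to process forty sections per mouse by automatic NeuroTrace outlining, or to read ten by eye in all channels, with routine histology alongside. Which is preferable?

The larger sample relies wholly on one label, applied after a treatment that may alter it. NeuroTrace is as vulnerable a criterion as the neutrophil's enzyme, although here the cells go uncounted instead of being renamed. The harsher lot could lose more positives from the tally while its damage went unrecorded, and extra sections would only repeat the error.

Reading by eye is preferable. Such doses can leave intensely GFP-positive neurons without NeuroTrace, possibly through overexpression, and replace others with satellite cell nodules. Severity may differ between lots. Outline blind with GFP hidden, then reveal it and add missed cells that have neuronal form and a nucleus. For illustration, 240 positives among 400 outlines give 60%, while 40 additions give 280/440, or 64%. Report both values for each mouse. Grade the neighbouring hematoxylin and eosin sections blind for mononuclear cells and nodules, and weigh those grades alongside transduction when choosing the lot.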